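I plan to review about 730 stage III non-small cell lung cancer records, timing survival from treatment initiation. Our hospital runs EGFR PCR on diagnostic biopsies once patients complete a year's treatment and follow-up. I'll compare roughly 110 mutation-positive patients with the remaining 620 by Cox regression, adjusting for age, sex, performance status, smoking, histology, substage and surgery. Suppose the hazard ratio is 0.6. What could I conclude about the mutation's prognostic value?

Cox regression compares each patient who dies with everyone still at risk at that time, treating group membership as known from the start. Here, a patient can only be labelled mutation-positive after surviving a year to be tested. The 110 therefore have no first-year deaths by construction, while every early death, including those of mutation carriers, falls among the other 620. Using the diagnostic biopsy does not help, because survival determines whose biopsy is tested.

This is immortal time bias, and it is large here. Roughly a quarter to a third of stage III patients may die in the first year, enough to produce a hazard ratio near 0.6 with no mutation effect. Covariate adjustment cannot remove it, so the result would not establish prognostic value.

Instead, start the clock at one year and compare tested positives with tested negatives, which estimates the association among one-year survivors. For prognosis from treatment initiation, genotype archived biopsies regardless of outcome. In either analysis, record EGFR inhibitor use, since treatment benefit could explain a remaining advantage.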